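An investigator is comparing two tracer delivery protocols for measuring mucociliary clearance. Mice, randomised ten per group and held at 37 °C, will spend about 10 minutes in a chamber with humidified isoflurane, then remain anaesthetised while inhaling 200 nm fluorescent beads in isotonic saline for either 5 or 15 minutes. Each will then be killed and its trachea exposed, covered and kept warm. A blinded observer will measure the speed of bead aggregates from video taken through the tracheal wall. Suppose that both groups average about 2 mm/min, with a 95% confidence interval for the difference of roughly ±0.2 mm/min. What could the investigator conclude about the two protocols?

Let's follow a ciliated cell through the experiment. It spends ten minutes warm and humidified while isoflurane reaches it, then beads land on its mucus for another five or fifteen. After death, it still has luminal oxygen, warmth and an intact covering of liquid, so we expect it to keep beating through a prompt recording.

One group's cells experience about 25 minutes of isoflurane and the other's about 15. Could that extra exposure slow them? It could, but we have no difference to misattribute. To hide a delivery effect, slowing would have to be cancelled almost exactly by acceleration from the extra saline. That is possible but unlikely with a small isotonic deposit. Besides, the extra anaesthesia is part of the longer protocol we are comparing.

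Could both groups already be slowed by the shared exposure? Perhaps somewhat, but at 2 mm/min the cells are transporting briskly, with plenty of room to slow further. That limits extrapolation to awake mice without undermining our comparison.

We can conclude that the protocols give the same mean speed to within about 0.2 mm/min, or 10%, under these conditions. If that tolerance is acceptable and five minutes supplies enough trackable aggregates, we can use the shorter protocol.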